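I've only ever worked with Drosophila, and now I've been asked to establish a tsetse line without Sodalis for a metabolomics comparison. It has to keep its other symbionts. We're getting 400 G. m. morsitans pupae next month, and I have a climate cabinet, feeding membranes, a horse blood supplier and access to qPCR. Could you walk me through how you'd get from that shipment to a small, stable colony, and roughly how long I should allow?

I'd feed the mothers streptozotocin at 0.5 µg/ml of blood, then breed their Sodalis-free offspring on plain blood. Keep the dose low, since 2.5 µg/ml or more shrivels the ovaries and stops breeding after the first larva. Allow 9 to 12 months. Females produce one larva every nine or ten days from about day 20, and pupae take another month. Avoid ampicillin and tetracycline, which remove the Wigglesworthia needed for fertility.

- Hold everything at 24 to 25 °C and 75% humidity on a 12-hour light cycle. Separate the sexes daily at emergence, expecting about 170 females.
- Feed sterile, defibrinated blood at 35 to 37 °C for 10 to 15 minutes, at least three times weekly. Mate females at three to five days with males at least a week old, and use mesh that lets larvae drop into a tray.
- Keep 50 females untreated as your control and backup. Give the rest 0.5 µg/ml in every meal from their first, continuing while they breed. Prepare the drug fresh and handle it as a carcinogen.
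- Compare pupae per surviving female with controls through at least the second cycle. Ovarian damage can occur with normal Wigglesworthia levels, so qPCR won't warn you.
- In months two and three, keep all pupae, separated by week, and let screening decide which become founders. Test a few emerging adults per batch for Sodalis, Wigglesworthia, Wolbachia and a host gene, having checked what the shipment carries.
- In months three to six, breed from the best batches without drug, using males from those batches because fathers can transmit Sodalis. Keep pupae by mother, test both parents afterwards, and retain clean families, ideally 30 or more.
- Expand to about 100 females, confirming two further negative generations. Test flies a few weeks old, when residual infections are easier to detect.

If clearance is incomplete, treat the daughters again, trying 1 µg/ml in a side cage only if fertility held up. Book a second shipment as insurance against early losses.

Always feed the clean line first, on its own membranes, to avoid reinfection. For metabolomics, sample at least two generations after treatment, matching controls for age, sex, pregnancy stage, blood batch and time since feeding.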